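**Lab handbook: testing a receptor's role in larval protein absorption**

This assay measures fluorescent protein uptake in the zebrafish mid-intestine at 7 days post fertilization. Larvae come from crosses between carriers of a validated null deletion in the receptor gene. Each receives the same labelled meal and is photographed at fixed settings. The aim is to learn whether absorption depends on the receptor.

1. Compare homozygous mutants with wild-type siblings as usual, because the deletion removes the receptor permanently. Week-old larvae pose a difficulty when depletion relies on egg-injected morpholino, which fades. A 20 µM morpholino bath, started a day before feeding and maintained throughout, then provides partial mid-intestinal knockdown. These mutants need no such treatment.
2. Measure background-corrected fluorescence before genotyping, so that expectations cannot influence scoring.
3. Check intake and transit with fluorescent microspheres, because poor feeding can mimic poor absorption.
4. Repeat across clutches to account for family differences.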